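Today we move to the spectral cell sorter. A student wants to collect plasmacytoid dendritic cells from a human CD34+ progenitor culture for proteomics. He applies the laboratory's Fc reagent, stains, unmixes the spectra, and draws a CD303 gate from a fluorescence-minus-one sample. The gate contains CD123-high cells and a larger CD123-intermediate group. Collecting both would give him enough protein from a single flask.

That tube could end up holding mostly the wrong cells. Unmixing tells you which dye is present, but it cannot tell you why the antibody bound. Intermediate cells can retain CD303 antibody nonspecifically, probably through CD64, even after conventional blocking. His control omits that antibody and so misses the problem.

Before sorting, he should try purified human IgG together with a blocker such as TruStain FcX, alongside each alone, his usual reagent, and no block. A cyanine tandem also calls for testing IgG with monocyte blocker. He starts with 2.5 µL per blocker in 50 µL, titrates the IgG, allows 15 minutes at room temperature, and adds antibodies without a wash.

Among live, lineage-negative, CD11c-negative cells, he looks for CD303 intensity and positivity to collapse in the intermediate group and hold in the high group. He then collects the CD123-high cells that remain positive. The evidence covers few culture conditions, so if intermediate staining survives, he should collect those cells separately and measure CLEC4C mRNA before accepting it.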